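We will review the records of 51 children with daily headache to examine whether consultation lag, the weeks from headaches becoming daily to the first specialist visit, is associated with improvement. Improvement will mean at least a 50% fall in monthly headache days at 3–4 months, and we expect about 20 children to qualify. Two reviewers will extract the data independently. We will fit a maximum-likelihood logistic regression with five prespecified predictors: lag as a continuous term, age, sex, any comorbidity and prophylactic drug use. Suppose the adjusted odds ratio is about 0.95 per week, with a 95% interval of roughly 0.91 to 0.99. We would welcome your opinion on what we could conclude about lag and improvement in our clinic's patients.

The main statistical question is whether about 20 improvers can support five predictors. Four events per predictor is below the traditional guideline of ten, and maximum likelihood tends to exaggerate coefficients in samples this small. The likely exaggeration, however, is roughly 10–20% on the log-odds scale, which would move an odds ratio of 0.95 to about 0.96. The predictors are prespecified, lag is kept continuous, and the aim is to estimate one association. The reported interval also shows no sign of separation affecting the lag estimate. Sample size therefore limits precision, but is unlikely to have created the association or changed its direction.

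An odds ratio of 0.95 per week corresponds to about 40% lower odds of improvement for ten additional weeks, assuming an approximately linear trend in log odds. The interval is compatible with reductions of roughly 10% to 60%, so the size remains uncertain. Because lag was not assigned, the analysis does not separate an effect of waiting from the tendency of already persistent headaches to persist.

You could conclude that, among your clinic's patients, a longer consultation lag is associated with lower odds of improvement at 3–4 months, by about 5% per week after adjustment for age, sex, comorbidity and prophylactic drug use.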